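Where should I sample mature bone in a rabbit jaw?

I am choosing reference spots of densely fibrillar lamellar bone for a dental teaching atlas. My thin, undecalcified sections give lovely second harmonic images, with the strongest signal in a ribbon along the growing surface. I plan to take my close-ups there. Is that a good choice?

Best answer: In thin undecalcified sections, deep unmineralized osteoid tends to give a stronger second harmonic signal than mature bone, even with far fewer fibrils. Its molecules appear already aligned, and mineral may dim the bone. Your ribbon could therefore be osteoid.

Collect a backscattered electron image of the very same section, since adjacent cuts differ too much, and register it by osteocyte lacunae, ignoring the tissue edges. Choose your spots in fully mineralized lamellae, even if they look dull. The evidence is slim and comes from sheep, so let the overlay confirm the pattern in rabbit.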